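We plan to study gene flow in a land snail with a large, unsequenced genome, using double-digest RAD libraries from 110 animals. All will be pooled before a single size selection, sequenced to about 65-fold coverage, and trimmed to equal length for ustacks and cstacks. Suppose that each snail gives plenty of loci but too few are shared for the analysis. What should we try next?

Mismatched size windows are the standard suspect, but your animals will all go through one selection.

That leaves rich individual datasets becoming poor when joined, which should direct attention to the joining. Software can lose correspondences that exist in its input, and further data may worsen matters, conceivably by adding errors that make loci look repeated.

In plant genotyping-by-sequencing, cstacks can silently lose most shared tags, especially deep ones. In snails this is only a suspicion, but you could mistake such losses for restriction-site variation and remake good libraries.

Test it with the reads you have. Pool the consensus sequences, each uniquely named with its snail's identifier, into a FASTQ file with constant high qualities. Run ustacks with `-m 1 -M 2 -N 4`, and keep tags found in half the animals. If the merge was responsible, you should recover nearly all the shared cstacks tags and many others. Screen the additions for repeats. Then collapse tags with at least 98% blastn identity before aligning reads, so that alleles don't divide between references and hide SNPs.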